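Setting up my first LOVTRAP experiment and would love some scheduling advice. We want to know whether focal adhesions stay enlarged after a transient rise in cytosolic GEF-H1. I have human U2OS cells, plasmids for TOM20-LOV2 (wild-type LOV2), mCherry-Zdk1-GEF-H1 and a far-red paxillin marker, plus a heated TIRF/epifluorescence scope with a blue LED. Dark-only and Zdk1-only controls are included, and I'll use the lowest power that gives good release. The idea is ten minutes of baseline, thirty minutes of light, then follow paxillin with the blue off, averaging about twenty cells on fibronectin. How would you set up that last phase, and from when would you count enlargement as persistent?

When the blue goes off, wild-type LOV2 at 37 °C relaxes over tens of seconds, so within a few minutes the mitochondrial trap should be ready again. Exciting mCherry and the far-red marker won't appreciably reopen it. That makes it tempting to allow three minutes and call everything afterward persistence.

But a ready trap still has to catch something. A GEF-H1 molecule released in the first minute has had half an hour to find other partners, and unless the construct lacks the relevant regions, it can bind microtubules. Zdk1 cannot return it to a mitochondrion until it lets go. It is largely inhibited while bound, but that pool could keep feeding active GEF-H1 into the cytosol as molecules dissociate or microtubules shrink. Recapture might therefore take much longer than LOV2 recovery, and I can't tell how much longer from the photocycle. Adhesions that stayed large in that interval could simply be responding to continued stimulation. Neither control would expose this, since dark cells never undergo the release and Zdk1 alone lacks those binding partners.

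Meanwhile, the cell may still be spreading on fibronectin, its paxillin label is bleaching, and it has absorbed thirty minutes of blue light. Those worry me less, because the dark-only and illuminated Zdk1-only cells cover them on the same schedule. Even after recapture, though, RhoA and myosin must wind down, and ordinary adhesions take minutes to tens of minutes to disassemble. A short lag would be unremarkable.

I would follow the cells for ninety minutes with the blue off, taking paxillin in TIRF every two minutes and mCherry in epifluorescence every twenty seconds for five minutes, then alongside paxillin. Set each cell's time zero where its non-mitochondrial mCherry, including any filament signal, returns to its bleach-corrected baseline range, and align cells there before averaging. If recapture is slow, extend the recording to an hour beyond it; if it never completes, report that cell separately as incompletely reset. Count enlargement as persistent when it still exceeds time-matched controls thirty minutes after measured recapture.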